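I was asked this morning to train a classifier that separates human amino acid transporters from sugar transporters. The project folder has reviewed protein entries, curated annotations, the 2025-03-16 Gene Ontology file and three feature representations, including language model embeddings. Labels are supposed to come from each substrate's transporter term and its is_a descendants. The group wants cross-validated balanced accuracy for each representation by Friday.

My labels need attention first. Keeping curated records assures me about protein-to-term assignments, but I would still be trusting every link above them. This release hangs glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), even though glutamate is their trigger and inorganic ions are what they pass. With 18 human ionotropic glutamate receptor genes, perhaps a tenth to a fifth of that class could be wrong. That is only an estimate, so I will count them.

I will start by printing both roots and their descendants, with definitions and directly annotated proteins. Most of my effort goes into reading each populated term and asking whether the substrate really crosses the membrane. Anything doubtful gets traced up to its root until I find the bad link.

My allowed set will be the root plus descendants, less each faulty term plus descendants. That takes out the GO:0004970 branch. If the sugar terms all fit, they all stay.

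Next I will join those terms to direct annotations, because a propagated table could let the receptors straight back in. Any protein with its own valid transport annotation keeps its place. A table of families, domains and other functions should then show the receptors gone and the familiar solute carriers present. I will follow up any unexpected group.

As a backup, I will standardize each representation, retain the principal components covering 95% of the variance and fit an Isolation Forest. I will inspect proteins flagged in at least half the representations, meaning two of my three. An unusual but real transporter can get flagged, while a family of similar receptors might cluster and pass unnoticed.

Only then will I train. Any purely statistical removals must happen within training folds, or I risk flattering the scores. Accuracy may barely move after the cleanup, and a model can learn wrong labels well, so I will justify each exclusion by its biology in Friday's report.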